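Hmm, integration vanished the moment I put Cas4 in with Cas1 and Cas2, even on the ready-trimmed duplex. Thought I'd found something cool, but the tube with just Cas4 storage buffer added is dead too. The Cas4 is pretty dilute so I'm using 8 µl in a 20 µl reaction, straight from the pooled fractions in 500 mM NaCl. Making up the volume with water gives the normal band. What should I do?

It's almost certainly the salt. Your 8 µl adds 200 mM NaCl on top of whatever is already in the reaction, which is enough to stop many Cas1 and Cas2 preps integrating. The buffer control explains the loss, so you can't yet say anything about Cas4 itself.

Aim for a final total of about 50 to 100 mM salt, or whatever your working reaction has:

- The quickest fix is to leave the salt out of your reaction buffer and add only 2 to 4 µl of Cas4, contributing 50 to 100 mM, if that supplies enough protein.
- Otherwise, spin-concentrate Cas4 four- to eightfold in its present buffer and add 1 to 2 µl. The high salt should help keep it soluble.
- If it won't concentrate, desalt an aliquot into about 150 mM salt with fresh DTT just before use. Spin it and recheck the concentration, since it may precipitate.

Alongside that, run Cas1 and Cas2 with an extra 0, 50, 100 and 200 mM NaCl to find your limit. If 200 mM is tolerated, blame something else in the fractions, such as imidazole or EDTA, and take the desalting route.

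Match the storage buffer volume in every tube from now on. If Cas4 still inhibits when its matched buffer doesn't, that is worth following up.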